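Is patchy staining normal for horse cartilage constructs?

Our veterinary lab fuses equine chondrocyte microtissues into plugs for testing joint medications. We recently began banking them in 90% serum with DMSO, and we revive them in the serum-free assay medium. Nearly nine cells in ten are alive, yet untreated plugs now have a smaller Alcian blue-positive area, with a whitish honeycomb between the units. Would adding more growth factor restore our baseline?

Best answer: That honeycomb may trace dead microtissue surfaces, which growth factor cannot revive. Going straight into protein-poor medium can kill the outer layer while sparing most cells, and oncotic shock is the suspected reason. The resulting seams stay short of glycosaminoglycan. With your next 1 mL vial, wash out the DMSO in 10 mL of warm 90% serum. Follow with five-minute soaks at 50% and 10%, and wash into assay medium last. Treat this as unproven for horses, and check surface survival and plug staining against your current routine.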